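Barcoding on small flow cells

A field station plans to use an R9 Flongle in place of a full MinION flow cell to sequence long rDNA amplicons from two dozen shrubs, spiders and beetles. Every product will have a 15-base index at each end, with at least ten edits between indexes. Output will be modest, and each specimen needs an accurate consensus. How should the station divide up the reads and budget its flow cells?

Budget on the reads that survive strict assignment, with both indexes matched within two edits each. Aim for 100 or more filtered reads per specimen, with 30 as the floor. A small flow cell makes four edits attractive, since it yields about three times as many reads. However, that setting mixes specimens, and neither index spacing nor consensus calling makes it safe. Plant sequences can average about 2% error instead of 0.2%. When counts fall short, pool fewer specimens or load a second Flongle.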